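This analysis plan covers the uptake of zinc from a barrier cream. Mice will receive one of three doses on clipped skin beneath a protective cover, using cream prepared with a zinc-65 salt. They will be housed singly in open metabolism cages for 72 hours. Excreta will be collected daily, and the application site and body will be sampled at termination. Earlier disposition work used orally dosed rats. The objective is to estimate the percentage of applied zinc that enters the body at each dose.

The tracer is zinc-65, a metal that metabolism cannot turn into an exhaled gas. With carbon-14, a new species and route would require expired-air traps, since mice dosed on the skin can lose a substantial share of absorbed label as CO₂ even when orally dosed rats lose almost none. Zinc has no such exit. Open cages are therefore suitable, and absorption will be calculated by conventional summation.

1. The applied activity will be determined for each animal from the weight and activity concentration of the cream, less the residue on the spreader.
2. Urine, feces and cage rinse will be collected daily. At termination, the cover will be retained, the site washed and excised, and the gut contents, tissues and remaining carcass collected with clean instruments.
3. All samples will be gamma counted against dose standards of matching geometry. Counts will be corrected for background and for decay to the time of dosing, then expressed as percentages of applied activity.
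4. The absorbed percentage will equal the total in urine, cage rinse, feces, gut contents, tissues and carcass. Animals with dislodged covers will be flagged because they may have swallowed cream.
5. Washed application-site skin will be tabulated on its own as potentially absorbable. Covers and washes will be classed as unabsorbed.
6. The recovery target will be 90–110%. Any shortfall will also be compared with the absorbed amount, because cream left on the surface may dominate the balance. Shortfalls will prompt checks of dosing, cage residues and counting geometry.
7. Individual values, means and standard deviations will be reported for each dose, with no term for expired air.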